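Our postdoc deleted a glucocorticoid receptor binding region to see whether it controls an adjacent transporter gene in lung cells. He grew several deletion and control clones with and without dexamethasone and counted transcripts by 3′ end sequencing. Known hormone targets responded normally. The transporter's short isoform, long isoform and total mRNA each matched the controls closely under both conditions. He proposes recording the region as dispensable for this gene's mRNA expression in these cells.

His reading is sound. Enhancers that act on cleavage can be overlooked when the evidence is only an SV40-terminated reporter, total mRNA or unstimulated cells. He counted each endogenous 3′ end separately, including with the receptor activated, so a shift toward the proximal site had the opportunity to show itself.

He should report deletion-to-control ratios for each isoform and their sum, with confidence intervals across clones, and limit the conclusion to the cells and treatments tested. He can then move to the next candidate without building extra reporters.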